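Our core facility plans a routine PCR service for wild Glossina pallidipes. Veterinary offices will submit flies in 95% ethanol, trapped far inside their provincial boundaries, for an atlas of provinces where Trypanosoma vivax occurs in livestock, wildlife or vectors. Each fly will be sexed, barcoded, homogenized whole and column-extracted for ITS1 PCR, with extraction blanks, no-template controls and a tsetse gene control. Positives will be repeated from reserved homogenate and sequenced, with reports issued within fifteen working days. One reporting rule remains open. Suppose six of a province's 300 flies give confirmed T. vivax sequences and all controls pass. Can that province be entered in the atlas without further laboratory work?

It depends on where the DNA in those six tubes could have come from. A whole-fly homogenate includes the mouthparts, where T. vivax develops, and the gut, which may hold parasites from a recent blood meal. A positive therefore cannot distinguish an infected fly from one that merely fed on an infected animal. That would matter for estimating vector infection rates, but your atlas counts livestock, wildlife or vectors, so either source qualifies.

The fly could also have acquired the parasite somewhere other than the trap site. However, tsetse typically move hundreds of metres to around a kilometre a day, and your traps are far inside the boundaries, so it is implausible that all six brought it from another province. Even a meal from recently imported cattle would reflect infected livestock within the province.

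In transit, material could pass between flies sharing ethanol. That might inflate the number of positives, but the source would still be a fly from the same collection. Transfer from another province's samples in your laboratory would be more serious, and repeating from reserved homogenate would not expose contamination introduced during grinding. Against that, it would have to account for all six reproducible positives while leaving every extraction blank clean. Stray amplicon introduced at PCR setup is less credible still, given the clean no-template controls and the repeats.

Finally, ITS1 primers amplify other trypanosomes carried by tsetse, and band size alone can mislead, but sequencing settles the identity. Any DNA lost during storage or extraction would hide positives and could not explain the ones you found. Six in 300, or 2%, is also an unremarkable detection rate for this parasite in this vector.

The risk of a false entry is very small. Yes, enter the province without further laboratory work, recording the evidence as T. vivax DNA detected in G. pallidipes.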